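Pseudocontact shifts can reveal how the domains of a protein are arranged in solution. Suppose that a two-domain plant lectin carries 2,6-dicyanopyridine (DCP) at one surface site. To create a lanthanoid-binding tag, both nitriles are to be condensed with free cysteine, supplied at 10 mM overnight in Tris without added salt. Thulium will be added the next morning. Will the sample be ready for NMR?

An overnight incubation with excess cysteine seems ample, but dilute cysteine leaves this condensation unfinished. On DCP-tagged GB1, 10 mM overnight converts neither nitrile without salt and only one with 300 mM NaCl. Whether or not charge repulsion is responsible, the remedy is the same. Use 0.5 M cysteine and 300 mM NaCl for 30 minutes at pH 7.5, which converts both and also works on ERp29 and maltose binding protein. Treat the lectin this way, adding thulium only after its intact mass has risen by 208 Da.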